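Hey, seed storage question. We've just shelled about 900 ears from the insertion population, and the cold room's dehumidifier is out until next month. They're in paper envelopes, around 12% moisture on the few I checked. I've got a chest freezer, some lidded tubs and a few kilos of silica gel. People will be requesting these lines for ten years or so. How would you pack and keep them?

I'd dry them to about 6 to 8% moisture, seal them and keep them in the freezer at around -18 °C. Good maize seed stored that way should comfortably outlast your ten years. At 12% it will be fine for a few weeks in a cool, dry room, so keep it out of the damp cold room meanwhile.

Your limit is the silica. Nine hundred ears could be 90 kg of seed with about four litres of water to lose, so start with a reserve of 50 to 100 kernels per line. Stand the envelopes loosely in tubs with the gel and a cheap hygrometer, and tape the lids. Regenerate the gel at about 120 °C, or as its label directs, whenever it's spent, which may be daily at first. Allow a few weeks, and stop when the seed holds a closed tub at about 20 to 25% relative humidity overnight without gel. For the bulk, a small room with a portable dehumidifier and fan will do most of the work much faster.

Pack the reserve separately from the distribution stock, and count out a few request packets of 15 to 25 kernels per line now. Heat-sealed foil laminate bags are best, but gasketed tubs with some fresh indicating gel work if you check them twice a year. Label inside and out, pack in numerical order and record each line's box. If freezer space runs short, sealed distribution stock can go in the cold room once it's dry.

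Always let containers reach room temperature before opening, overnight for a big tub, or water will condense on the seed. Test germination on 20 or so representative lines now and every two or three years. If it drops below about 85% of the starting figure, test more widely and regrow the weak lines. Put an alarm on the freezer, and keep a duplicate set in another building if you can.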